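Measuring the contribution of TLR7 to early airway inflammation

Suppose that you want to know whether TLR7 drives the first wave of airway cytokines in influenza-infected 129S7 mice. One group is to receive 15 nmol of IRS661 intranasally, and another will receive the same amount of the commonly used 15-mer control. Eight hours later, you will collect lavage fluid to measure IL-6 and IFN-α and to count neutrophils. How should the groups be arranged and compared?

A difference between two oligonucleotide groups measures inhibition only if the control does nothing, and here the control does something. In infected 129S7 mice, 15 nmol of the intranasal 15-mer raises lavage IL-6 at 8 hours. Animals given IRS661 could therefore appear less inflamed even if the inhibitor had no effect.

The same trouble occurs in C57BL/6 bone marrow-derived plasmacytoid dendritic cell cultures. There, 1 µM of the 15-mer induces IL-6 and some IFN-α by itself and increases virus-driven IL-6. It scarcely alters virus-driven IFN-α, which makes its activity easy to overlook. The mechanism remains unexplained, and endotoxin-free preparations stimulate too.

Choose an equimolar, fully phosphorothioated scramble of IRS661 as your first candidate. At 1 µM, it changes neither cytokine in virus-stimulated 129S7 cultures, although neutrality in a dish may not carry over to the lung.

Next, run a pilot with vehicle, the 15-mer and the scramble, each in infected and mock-infected mice. Use the strain, route and 15 nmol dose intended for the main experiment, and give any delivery reagent to the mock-infected groups as well. These groups matter because the effect of either oligonucleotide in uninfected animals is an open question.

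Sample at your planned 8 hours, and measure IL-6, IFN-α and neutrophils. Compare each candidate with vehicle within the same infection status, counting a shift in either direction as a failure.

Discard a candidate that stimulates. One that suppresses can be discarded or tried again with its dose and that of IRS661 reduced together. Should you need another, design two scrambles without CpGs, guanine runs or the inhibitory motif at the 5′ end of IRS661, and screen both. These precautions are unproven and cannot replace the pilot.

Commit animals to the main comparison only when you have a control that tracks vehicle on all three measurements.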